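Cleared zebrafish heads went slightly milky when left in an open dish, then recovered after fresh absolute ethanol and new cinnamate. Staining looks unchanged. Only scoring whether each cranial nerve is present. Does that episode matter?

No, it shouldn't matter for scoring whether nerves are present. The milkiness was almost certainly water picked up from the air, which spoils the refractive index match in tissue cleared with ethyl cinnamate. Fresh ethanol removed the water and new cinnamate restored the match, so you applied the right fix. With the heads clear and the staining unchanged, I'd keep them in the dataset and carry on.

The extra dehydration might have caused slight shrinkage, but that won't remove a nerve. The only way I'd expect the episode to affect a score is if a patch of haze remained and hid a fine, deep branch. Before calling any nerve absent, check that neighboring structures at the same depth are sharp, and compare with the other side of the head. If that region looks blurred, image it from the opposite direction, or give the head two more changes of absolute ethanol, an hour or two each, and clear it again.

From now on, store them in well-filled, tightly capped glass or polypropylene tubes in the dark, and cover the dish during long imaging sessions. Keep them at room temperature, because ethyl cinnamate freezes at around 7°C and can solidify in the fridge.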